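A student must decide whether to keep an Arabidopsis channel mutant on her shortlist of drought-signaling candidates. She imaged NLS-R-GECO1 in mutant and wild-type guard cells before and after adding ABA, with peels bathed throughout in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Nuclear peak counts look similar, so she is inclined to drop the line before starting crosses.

**1. Do these recordings justify dropping the mutant?**

They do not. The bath's 20 µM CaCl₂ can itself generate nuclear fluctuations, regardless of the 50 mM KCl. A mutant may retain this activity while responding poorly to ABA. Both kinds of peak are irregular, so the background can conceal the defect.

**2. What should she measure before deciding?**

She should open both genotypes in the complete solution, then move them into a version lacking only CaCl₂ for a five-minute baseline and 45 minutes with 20 µM ABA. After normalizing each trace to its baseline mean as (F − F₀)/F₀, she should compare peak counts and areas under the curves.

**3. When would a weaker mutant response justify the crosses?**

It would do so if wild type still responds, vehicle traces stay flat, and silent nuclei brighten in a final 100 mM CaCl₂ treatment. Since the buffer effect has little independent confirmation, she should also watch unstimulated peels with and without calcium for the full recording time.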